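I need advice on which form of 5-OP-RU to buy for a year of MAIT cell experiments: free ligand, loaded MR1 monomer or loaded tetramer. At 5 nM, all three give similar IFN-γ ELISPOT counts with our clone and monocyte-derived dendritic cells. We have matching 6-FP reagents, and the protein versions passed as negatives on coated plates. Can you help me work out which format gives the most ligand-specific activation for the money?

Hold off on pricing. At 5 nM your responses are probably saturated, and their specificity is untested. MR1/6-FP tetramer can pass on a coated plate yet activate T cells at high doses once dendritic cells handle it. The evidence comes from a single clone, so establish the behavior of your own controls first.

1. Dilute each format and its 6-FP partner in parallel, from 0.001 pM to 5 nM, always with dendritic cells and the clone.

2. Take background from both cell types without reagent. Graph each control separately and compare it with background at every concentration. Look hardest at the top, since a rise there would undermine your present comparison.

3. For each format, select a working dose that gives a distinct, unsaturated response while its control remains at background.

4. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope. For a control that rises but never plateaus, state only where the rise begins.

5. Follow up any such rise using immobilized reagent, wells without dendritic cells, and anti-MR1 versus isotype. Block across the series, because the roughly thirtyfold shift expected for 5-OP-RU can be invisible at saturation. Trace agonists, extra surface MR1 and innate stimulation by contaminants are all untested explanations for an upturn.

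6. Express doses per ligand, multiplying tetramer concentrations by four on the assumption of full occupancy. Compare EC50 values by an extra sum-of-squares F-test. Expect monomer to be about four times as potent as tetramer and twenty times as potent as free ligand.

7. Verify ligand transfer in MR1-knockout presenting cells. The 5-OP-RU response should vanish, return with wild-type MR1, and stay absent with a mutant that cannot present it. This will not explain any 6-FP activity.

Now calculate cost per well at doses giving equal responses within the validated ranges, and buy on that basis.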